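A control that mimics the treatment conceals its effect. In RNA splicing reporters, a reference insert chosen as neutral may carry an unnoticed motif that suppresses a splice site. Test sequences that suppress the site equally well are then scored as doing nothing.

Likewise, malaria parasites engineered to lose a transport protein when a drug is withdrawn may transport poorly even with the drug, possibly through incomplete expression. Comparing the two cultures cancels their shared defect.

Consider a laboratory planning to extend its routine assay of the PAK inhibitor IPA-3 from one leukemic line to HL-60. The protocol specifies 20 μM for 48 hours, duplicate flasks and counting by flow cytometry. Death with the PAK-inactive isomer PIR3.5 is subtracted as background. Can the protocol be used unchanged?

Here too, an intervention defines zero, so its effects are silently removed from the answer. Like the insert and the drug-maintained parasite, PIR3.5 may already produce the outcome. In HL-60 it does, killing some 90% against IPA-3's 30%. Real killing would be recorded as protection.

The protocol must change, because PIR3.5's good behaviour in one line does not transfer. Test both compounds against vehicle at 5, 10 and 20 μM. Where PIR3.5 kills, neither subtract it nor declare IPA-3 off-target, and turn to another inhibitor and genetic depletion. Equal doses need not give equal exposure either, so fix density and compare the lines' IPA-3 fluorescence after one hour, corrected for autofluorescence and cell volume.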